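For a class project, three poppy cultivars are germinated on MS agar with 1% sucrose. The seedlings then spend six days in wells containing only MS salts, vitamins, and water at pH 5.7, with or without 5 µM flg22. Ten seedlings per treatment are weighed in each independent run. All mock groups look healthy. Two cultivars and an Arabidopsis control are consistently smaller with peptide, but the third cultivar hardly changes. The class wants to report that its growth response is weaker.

**1. The usual approach is to accept a cultivar difference once Arabidopsis has responded. When is that flawed?**

It is flawed when poppies are treated in medium containing 1% sucrose. The sugar can make a responsive poppy seem unaffected while Arabidopsis still shows inhibition. Such results need repeating without sucrose before genotype gets the blame.

**2. Does that objection apply to this project?**

No, because the treatment wells contained no sugar. Sucrose was supplied only during germination, where it is acceptable. The healthy mocks and two responding cultivars also show that these conditions work for poppy. The class can analyse its weights as planned.

**3. How should the class reach and word its conclusion?**

For each cultivar and run, it should divide mean treated weight by mean mock weight, subtract the ratio from one, and multiply by 100. If comparison across runs supports a lower percentage for the third cultivar, it can report weaker growth inhibition. The broader claim of flg22 insensitivity would also require checking the reactive oxygen burst.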